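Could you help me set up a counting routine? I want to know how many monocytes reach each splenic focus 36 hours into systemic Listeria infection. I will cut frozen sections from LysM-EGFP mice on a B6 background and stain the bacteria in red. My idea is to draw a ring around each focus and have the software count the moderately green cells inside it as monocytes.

Add Ly6G and Ly6C stains to your sections, and identify monocytes with those. Moderate EGFP marks monocytes in an uninfected spleen, where neutrophils outshine them. In established listeriosis the two are about equally green, and you should allow for that at 36 hours. Your intensity window would let in neutrophils and miss monocytes.

Use 1A8 as the Ly6G antibody, because anti-Gr-1 clone RB6-8C5 labels both populations. Any section scored on green alone gives you a myelomonocytic count, with the monocyte share unknown.

If you hope to skip the extra stains later, first run flow cytometry on roughly three naive spleens and three at your dose and time. Define the subsets by viability, CD11b, Ly6C and Ly6G, then compare their EGFP at fixed settings with nothing off scale. An intensity window is justified only if they separate in both sets of mice and the cutoff also works on your microscope.

For this series, have the software count green, Ly6C-high, Ly6G-negative cells in each ring.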